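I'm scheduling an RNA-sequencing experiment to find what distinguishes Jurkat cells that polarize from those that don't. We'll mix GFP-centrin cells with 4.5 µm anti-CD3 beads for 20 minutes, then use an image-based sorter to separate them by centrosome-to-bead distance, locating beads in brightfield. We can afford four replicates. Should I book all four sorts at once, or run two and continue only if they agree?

Either schedule rests on a gate that treats closeness to a particle as closeness to the cell's edge. That holds only while the particle remains outside. Inside, it has far more chance of lying next to any given structure, and because this would happen on every run, two runs could agree beautifully and both mislead.

Jurkat cells can efficiently engulf the beads you're using, and brightfield can miss it. Your short-distance gate may thus be enriched for cells with an internal bead, whether or not they ever polarized. You could spend the budget identifying transcripts associated with uptake and describe them as a polarization signature.

Book a confocal session before any sorts. Using the same cells, beads and timing, take z-stacks with a membrane marker and count engulfed or deeply wrapped beads, particularly among cells that would pass your gate. There is no dependable frequency to borrow. If uptake is rare there, book all four. If it is common, redesign around a flat stimulus, the better default for Jurkat cells: settle anti-CD3-labeled cells on anti-mouse-coated glass for 15 minutes at 37°C, and identify centrosomes that are centered and at the surface. You would then need to recover cells by microscope-guided marking or picking, so establish that before reserving the sequencing.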